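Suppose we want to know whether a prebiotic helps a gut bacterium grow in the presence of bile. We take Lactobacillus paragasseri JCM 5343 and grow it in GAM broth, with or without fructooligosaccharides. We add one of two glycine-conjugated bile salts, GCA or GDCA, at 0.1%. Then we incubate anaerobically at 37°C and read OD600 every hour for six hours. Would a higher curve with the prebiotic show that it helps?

It could, provided that the broth is still a liquid. GCA is fine at 0.1%. GDCA at that level appears to set GAM gradually, though I stress that this is an informal observation. Once a medium sets, you cannot mix and sample it properly, so a gap between curves need not be a gap in growth.

Rehearse the incubation, then. Make tubes with 0, 0.05% and 0.1% GDCA and with 0.1% GCA, with and without cells at the intended density. Include versions with the prebiotic, because it changes the recipe. Tilt them each hour for six hours, and look for precipitate, which also scatters light.

For this strain, 0.05% GDCA is a workable starting point. Judge the prebiotic within each salt, and tell your readers that GDCA was at half the GCA dose.

What if you need a stronger challenge and the broth thickens? Score growth on MRS agar after five anaerobic days at 37°C, expecting about 0.25% GDCA to stop this strain without the supplement. For today's question, we want curves, so we choose 0.05% unless our rehearsal shows that 0.1% stays fluid.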